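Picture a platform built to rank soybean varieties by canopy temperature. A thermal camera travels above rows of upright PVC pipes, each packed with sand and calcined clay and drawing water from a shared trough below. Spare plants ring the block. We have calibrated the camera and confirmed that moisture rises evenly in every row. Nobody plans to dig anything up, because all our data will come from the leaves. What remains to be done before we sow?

We need to put a polyethylene sleeve inside every pipe. You may think sleeves are only for sliding roots out, but soybean in bare PVC with this kind of wicking mix can grow stunted and shallow-rooted. Our camera would then be ranking abnormal plants, including the well-watered controls.

So empty the pipes, insert polyethylene tubing, leave its bottom open for wicking, and repack. Do the outer ring too, since small border plants cast less shade on their neighbors.

Why does it happen? Nobody has established whether PVC chemicals, water movement along the wall or something else is responsible. The evidence is limited to one soybean system, and I cannot give you an effect size. If you want to omit sleeves, first compare shoot mass and rooting depth in replicated lined and bare pipes.

We must also grow some plants to maturity in our exact clay product. A clay can wick beautifully and still cause dead leaf spots and early death, so those even moisture readings cannot approve it.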